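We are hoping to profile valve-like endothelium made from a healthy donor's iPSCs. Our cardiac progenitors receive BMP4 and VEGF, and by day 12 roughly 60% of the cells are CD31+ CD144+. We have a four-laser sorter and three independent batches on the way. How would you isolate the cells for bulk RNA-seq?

Most people would sort on those two markers alone, but vascular cells carry them too and would dilute your endocardial signal. Add LEPR and CLDN5 antibodies that bind intact cells, including a vascular positive control for CLDN5. Within live CD144+ singlets, keep the LEPR+ CLDN5− quadrant, drawn from fluorescence-minus-one controls, and divert the CLDN5+ vascular cells. This retains valve and chamber endocardium, whereas an NPR3 gate would lose the valve cells. Experience with this sort is limited, so use your first batch to confirm higher TMEM108 and lower PREX2 by qPCR.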